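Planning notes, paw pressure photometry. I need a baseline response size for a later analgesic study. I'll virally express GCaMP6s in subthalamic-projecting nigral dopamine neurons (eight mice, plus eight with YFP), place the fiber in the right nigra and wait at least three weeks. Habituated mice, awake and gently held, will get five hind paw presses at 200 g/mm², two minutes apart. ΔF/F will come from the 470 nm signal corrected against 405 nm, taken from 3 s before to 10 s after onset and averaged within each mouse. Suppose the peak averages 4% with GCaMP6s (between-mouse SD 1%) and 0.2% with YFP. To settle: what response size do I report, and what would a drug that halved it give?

Let's start with what photometry relies on: a green calcium sensor, a fiber fixed to the skull, and disturbances that affect both excitation channels similarly. We have those conditions here, and GCaMP6s is only weakly calcium-sensitive at 405 nm.

Could a flinch still fake the peak? We would need movement to leave several percent after correction. Our YFP mice get the same holding and presses, yet show only 0.2%, a twentieth of the response. YFP is an imperfect optical match, being dim at 405 nm, but large movement or blood absorption changes should still show up in those mice. Picking the maximum of a noisy trace could itself give that 0.2%, so we can dismiss artifact as the main source.

We report a peak ΔF/F of 4% with a between-mouse SD of 1% (eight mice, 95% confidence interval about 3.2 to 4.8%), alongside 0.2% for YFP. A drug that halved the response would give about 2%. If we treat the YFP value as a fixed floor, the net response is 3.8% and the halved reading is 2.1%, which is practically the same. We plan for a drop of about two percentage points.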